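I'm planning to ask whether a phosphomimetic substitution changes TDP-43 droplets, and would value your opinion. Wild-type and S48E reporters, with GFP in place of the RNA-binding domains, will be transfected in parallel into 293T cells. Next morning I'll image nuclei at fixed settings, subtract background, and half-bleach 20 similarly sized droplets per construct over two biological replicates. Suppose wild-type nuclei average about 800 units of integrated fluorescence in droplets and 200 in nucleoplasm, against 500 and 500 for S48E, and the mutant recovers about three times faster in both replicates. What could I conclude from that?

Let's begin with transfection, which sets how much protein each nucleus receives. A more weakly expressed mutant could put less into droplets without any change in its interactions. But when we add the compartments, wild type gives 800 plus 200 and S48E gives 500 plus 500, so both total 1,000 units. For comparable nuclear sizes, expression is matched. Lower expression also wouldn't explain why the mutant has 2.5 times as much nucleoplasmic signal.

Next we take the label. GFP can weakly dimerize, and putting it in place of the RNA-binding domains removes interactions that normally influence TDP-43 solubility. Both constructs share those changes, along with the cells, transfection reagent and overnight incubation. A substitution outside GFP is also unlikely to alter its brightness enough to move the droplet-to-nucleoplasm ratio from four to one. The design limits how far we extend the result to native protein, but the comparison holds.

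Then we have the laser, which depletes the fluorescent pool and can damage droplets as well as mark them. Both constructs receive the same treatment, and similar droplet sizes control the geometry. Since diffusion time scales with length squared, we would need roughly a 1.7-fold radius difference to explain threefold faster recovery, which size matching excludes. Half-bleach recovery includes both internal mixing and exchange with nucleoplasm, so we shouldn't translate it directly into threefold lower viscosity.

We can conclude that, at comparable expression, S48E reduces the reporter's droplet fraction from about 80% to 50% and makes it more mobile in the droplets that remain. Both observations support weakened self-association and more dynamic condensates. They are consistent with phosphorylation at Ser48 regulating assembly, although glutamate in a reporter does not establish what phosphate does in full-length TDP-43.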